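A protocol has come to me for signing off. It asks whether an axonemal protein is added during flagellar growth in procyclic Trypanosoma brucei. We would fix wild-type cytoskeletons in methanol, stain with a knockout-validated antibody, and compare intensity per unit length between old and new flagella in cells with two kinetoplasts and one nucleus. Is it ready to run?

This reads arrival time from brightness, so I should ask whether making the molecule visible could change when it arrives. Labels carried by living cells can do that. In this organism, an endogenous C-terminal tag can remove a late protein's bias towards the old flagellum while leaving it in the axoneme, perhaps through loss of the native 3′ untranslated region or altered binding.

Both routes require a modified gene while the flagellum is being built. These cells are wild type, and the antibody meets the protein only after fixation, when incorporation has stopped. The pattern will have been laid down by the native protein, so I'll approve the protocol as written.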